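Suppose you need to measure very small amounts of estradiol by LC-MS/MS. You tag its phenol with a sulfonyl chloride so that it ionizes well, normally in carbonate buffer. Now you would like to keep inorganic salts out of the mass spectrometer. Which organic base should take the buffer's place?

Many of you will suggest DMAP. Expect that choice to cost about a third of your signal with dansyl chloride, and more than half with pyridine-3-sulfonyl chloride. The reason is unknown. An isotopic internal standard keeps your concentrations right, but it cannot give you back the sensitivity. Quinuclidine, by contrast, delivers about as much signal as the buffer. The ranking depends on the reagent, and with the aryl fluoride MPDNP-F, DMAP wins narrowly. For either of these sulfonyl chlorides, though, choose quinuclidine in acetonitrile and heat at 60 °C for 15 minutes.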